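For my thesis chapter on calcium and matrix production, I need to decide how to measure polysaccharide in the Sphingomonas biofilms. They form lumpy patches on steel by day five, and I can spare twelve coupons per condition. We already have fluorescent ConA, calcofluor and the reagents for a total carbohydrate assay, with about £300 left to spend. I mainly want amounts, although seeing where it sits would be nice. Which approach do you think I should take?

I'd use the total carbohydrate assay as your main measurement, with a little imaging for location. ConA and calcofluor bind only certain sugars or linkages and penetrate lumps unevenly, so brightness is a poor measure of amount.

1. Allocate nine coupons per condition to chemistry and three to imaging, ideally across three independent runs.
2. Rinse gently in saline to remove medium sugars, then scrape each coupon into 1 to 2 mL and disperse thoroughly. Reserve an aliquot for cell counts or protein.
3. Assuming yours is the phenol and sulfuric acid assay, mix 200 µL sample, 200 µL 5% phenol and 1 mL concentrated acid in a fume hood. Read at 490 nm after 30 minutes against 10 to 100 µg/mL glucose, including sterile coupon blanks at each calcium level.
4. Report glucose equivalents per cm² and per unit biomass, since calcium may simply increase growth.
5. Stain the imaging coupons with ConA at about 100 µg/mL for 30 minutes, trying calcofluor if it binds poorly. If lumps look hollow in side views, the dye may not have reached their centres, so try longer staining and be cautious about concluding that polysaccharide sits only on the outside.

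This total includes cellular sugars. If you need a specifically extracellular figure, extract with cation exchange resin, centrifuge and assay both supernatant and pellet, because calcium can change how readily the matrix extracts. I'd spend the money on that resin, a protein assay and a DNA counterstain.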